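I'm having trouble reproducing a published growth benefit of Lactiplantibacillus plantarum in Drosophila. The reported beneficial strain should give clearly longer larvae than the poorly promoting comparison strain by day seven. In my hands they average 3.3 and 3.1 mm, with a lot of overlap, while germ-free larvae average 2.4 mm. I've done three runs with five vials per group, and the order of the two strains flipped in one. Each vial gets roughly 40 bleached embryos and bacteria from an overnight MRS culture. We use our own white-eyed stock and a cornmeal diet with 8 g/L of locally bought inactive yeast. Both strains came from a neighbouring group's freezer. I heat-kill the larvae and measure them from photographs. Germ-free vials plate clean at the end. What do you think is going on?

My best bet is that your diet is compressing the difference between strains. Both beat germ-free larvae, so the assay works, but strain differences depend on how protein-limited the food is, and yeasts differ considerably at the same 8 g/L. A 0.2 mm gap that reverses between runs is not yet convincing.

Next I would suspect the strains, since secondhand stocks get mixed up. Request both from the original lab, or check them by strain-specific PCR or genome sequencing, as 16S won't separate them. Unequal doses or MRS carryover could also blur things, so wash in PBS, match the published CFU and plate each inoculum. Your fly background may also simply respond less.

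Run both verified strains and germ-free controls at 4, 6 and 8 g/L yeast, adding the paper's exact diet if possible. Transfer equal numbers of hatched larvae, since variable survival after bleaching changes the food available to each. Measure blind on days five, six and seven in separate vials, and analyse vial means with run as a block.

If a gap opens on leaner food, keep that diet. If not, test the authors' fly line beside yours. Should their flies, strains and diet still give 0.2 mm, the advantage is probably less robust than reported.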